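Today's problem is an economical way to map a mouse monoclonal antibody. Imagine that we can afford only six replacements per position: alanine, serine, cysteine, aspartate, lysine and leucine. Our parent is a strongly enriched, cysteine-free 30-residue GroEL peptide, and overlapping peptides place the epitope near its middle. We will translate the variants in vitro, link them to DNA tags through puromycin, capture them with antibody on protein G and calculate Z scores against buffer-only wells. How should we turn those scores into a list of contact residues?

The usual shortcut is to mark any position where a replacement lowers the score, assuming that changes outside the epitope are neutral. That assumption fails here. A single introduced cysteine can lower enrichment wherever you put it, so the shortcut can scatter false contacts along the whole peptide. Don't count on dimerisation to raise the signal, either. Other flanking replacements can move scores widely, though with no consistent direction by amino acid.

Why cysteine? We don't know. Disulfide formation is one possibility. Another is that poorer translation or other thiol reactions leave fewer tags with usable peptide. We do know that buffer-only wells correct for tag abundance and leave this effect in place.

So, first, run the parent and variants in triplicate, and confirm that the parent scores well above your cutoff for binding.

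Second, choose about five positions well outside the epitope and compare cysteine with serine, alanine and wild type. Your design already contains these controls. Look for a direction that repeats across positions, because one low value tells you little.

Third, decide how to handle cysteine. If it behaves like the others, analyse it normally. If it is consistently lower, as you should expect under this protocol, or consistently higher, report it separately and exclude it from contact calls. Don't borrow a correction factor.

Fourth, and this matters most, look for agreement at each position. Call it critical when most of the chemically varied replacements abolish binding. With all 19 substitutions, a workable rule is a mean Z below 5 for at least 12, from a parent well above that threshold. You can't apply that count to six, so add replacements wherever your small panel is ambiguous.

If aspartate, lysine, leucine and alanine all abolish binding, put the position on your list. If only cysteine lowers the score, leave it off.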